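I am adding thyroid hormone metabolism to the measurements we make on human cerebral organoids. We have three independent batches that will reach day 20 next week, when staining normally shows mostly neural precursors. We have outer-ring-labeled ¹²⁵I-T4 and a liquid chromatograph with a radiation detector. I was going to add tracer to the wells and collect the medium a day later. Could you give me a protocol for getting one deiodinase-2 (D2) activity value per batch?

Measure D2 in sonicated organoids and extract the whole reaction. A medium sample shows only T3 that survives and leaves the cells, so at this age it can be negative despite active enzyme. Precursors may retain their T3, although that explanation is untested, and their deiodinase-3 (D3) could destroy it.

Pilot these conventional starting conditions.

1. Purify the tracer on LH-20 on the day of use.
2. Wash several pools per batch in cold PBS. Harvest at exactly the same age, since activity can rise steeply within days.
3. Sonicate on ice in 0.1 M phosphate buffer with 1 mM EDTA and 0.25 M sucrose. Save an aliquot for protein measurement, then add dithiothreitol to 20 mM.
4. Mix 50–100 µg protein, about 100,000 cpm tracer and 1–2 nM T4 in 200 µL of that buffer. Include 10 nM unlabeled T3, which competes for D3 and protects the labeled product.
5. Incubate at 37°C for 1–3 hours beside tissue-free blanks.
6. Add two volumes of cold methanol and centrifuge. Dilute the supernatant with 20 mM ammonium acetate and inject it.

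Activity in pmol/mg/h is 2 × blank-subtracted fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours). Doubling accounts for label released as iodide. Average the pools within each batch, and compare rates only at the same T4 concentration.

Choose conditions that give linear product formation with time and protein and consume under 20% of the T4. Labeled T3 and iodide should rise about equally. If T2 or reverse T3 appears, add more unlabeled T3. To confirm the enzyme's identity, check that 100 nM unlabeled T4 suppresses tracer conversion while 1 mM propylthiouracil largely spares it.

Report the values as enzyme capacity, because they do not tell you how much hormone a living organoid makes.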